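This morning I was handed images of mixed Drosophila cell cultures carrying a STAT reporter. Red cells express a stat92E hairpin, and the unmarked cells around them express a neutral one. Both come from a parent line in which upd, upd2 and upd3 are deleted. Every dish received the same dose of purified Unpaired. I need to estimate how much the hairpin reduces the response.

Can the unmarked neighbours be my reference? In a wing disc they couldn't, because losing Stat92E raises Unpaired production, overstimulating nearby cells and even changing their fate. There I'd want separate controls and a truncated receptor that traps ligand.

These cells, however, lack all three ligand genes. Knockdown cannot make them secrete extra Unpaired, so the usual comparison within each dish stands. I'll subtract background, divide mean reporter intensity in red cells by that in unmarked cells, and report one minus that ratio, treating dishes as replicates.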